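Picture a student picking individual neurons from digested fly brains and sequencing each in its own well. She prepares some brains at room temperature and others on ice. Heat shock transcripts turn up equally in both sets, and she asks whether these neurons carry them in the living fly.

Label the RNA made during digestion. Give replicate digests 10 mM 4-thiouridine for thirty minutes in darkness, alkylate with iodoacetamide, and new transcripts reveal themselves through T-to-C changes. Compare these with unlabeled digests and with intact flies labeled equally long, then homogenized. Genes strongly labeled only in digests implicate the preparation, although some new molecules escape labeling.

Why wasn't ice enough? Cold cells can still make heat shock RNA, and they respond to chilling too. That evidence comes from one organism, so she must check hers. Until then, equal counts leave the origin undecided.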